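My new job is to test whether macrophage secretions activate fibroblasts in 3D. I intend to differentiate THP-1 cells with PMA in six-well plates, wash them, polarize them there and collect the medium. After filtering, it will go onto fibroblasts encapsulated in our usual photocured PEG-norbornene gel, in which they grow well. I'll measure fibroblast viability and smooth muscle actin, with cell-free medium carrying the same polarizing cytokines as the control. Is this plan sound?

Survival in a photocured PEG gel can depend on the state a cell is in when it is embedded. THP-1 macrophages lifted from plastic can do badly where the monocytes do well, possibly because of the lifting or the curing radicals. Not every lab sees the same thing, so if I were embedding THP-1 cells I'd start with monocytes, differentiate them in the gel and check survival myself.

But what actually goes into my precursor? Only fibroblasts do, and I already know that they tolerate it. The macrophages stay attached to their original wells from PMA treatment until I collect the medium. They never meet a scraper or the lamp, so changing the order would protect them from nothing.

That leaves ordinary housekeeping. I'll wash out the PMA thoroughly, look over the monolayers before collecting, and keep cell numbers and collection times equal. My control covers the direct effects of the polarizing cytokines. The plan is sound, and I'll make the macrophages on plastic as intended.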